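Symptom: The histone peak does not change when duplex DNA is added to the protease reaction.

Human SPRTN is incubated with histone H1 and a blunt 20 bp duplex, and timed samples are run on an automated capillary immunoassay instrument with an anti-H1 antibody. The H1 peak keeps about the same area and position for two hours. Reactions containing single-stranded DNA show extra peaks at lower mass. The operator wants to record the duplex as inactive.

Likely cause: Short blunt duplexes activate SPRTN mainly to trim about 2 kDa from H1's C-terminus. The remainder still binds antibody and can migrate within the original peak. The single-stranded control proves only that deeper cuts are detectable.

Remedy: Attach one dye to a cysteine at H1's extreme C-terminus and remove all free dye. Run a fresh time course on a Tris-Tricine gel, keep the front on, and scan entire lanes before staining. Record activation if any product, however small, accumulates above the no-DNA and no-enzyme controls.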